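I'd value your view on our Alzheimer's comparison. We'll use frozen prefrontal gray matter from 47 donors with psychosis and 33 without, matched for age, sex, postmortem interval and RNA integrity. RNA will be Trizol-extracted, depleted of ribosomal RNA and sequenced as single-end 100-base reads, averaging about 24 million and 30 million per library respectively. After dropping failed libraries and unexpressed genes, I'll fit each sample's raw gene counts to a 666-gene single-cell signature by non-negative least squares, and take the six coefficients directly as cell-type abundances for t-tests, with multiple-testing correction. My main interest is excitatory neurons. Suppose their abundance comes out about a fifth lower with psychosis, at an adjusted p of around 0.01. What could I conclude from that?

You couldn't conclude that psychosis is associated with fewer excitatory neurons. A drop of a fifth is what your sequencing depths would produce even if the two groups had identical tissue.

My first thought is whether the shallower libraries might miss marker transcripts. That seems minor, because 24 million reads should measure most markers of an abundant cell type well, and the fit draws on hundreds of genes.

But depth also enters through the fit itself. Non-negative least squares doesn't force the coefficients to sum to one, so if you multiply every count in a sample by 0.8, every coefficient is multiplied by 0.8 too. You're fitting raw counts and using the coefficients directly, and 24 divided by 30 is 0.8. Assuming similar fractions of reads map to genes, that accounts for the whole effect.

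Does the p value help? It says the coefficients differ more than sampling noise would readily explain, which a consistent depth difference can achieve. Multiple-testing correction won't remove that bias, and neither will your donor matching. I'd expect the other five cell types to be lower as well, although the noisier ones might miss significance and make the result look specific to neurons.

I would divide each sample's six coefficients by their sum, or normalize the counts for library size before fitting, and repeat the comparison. Plotting the original coefficients against assigned reads should show the dependence. I'd also find out why depth differs by diagnosis, since separate preparation or sequencing batches would need their own adjustment.

If the gap disappears, you have no evidence here of a neuronal deficit. If it survives, it would support a smaller excitatory neuron contribution to the tissue's RNA, which could reflect either fewer cells or less RNA per cell.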